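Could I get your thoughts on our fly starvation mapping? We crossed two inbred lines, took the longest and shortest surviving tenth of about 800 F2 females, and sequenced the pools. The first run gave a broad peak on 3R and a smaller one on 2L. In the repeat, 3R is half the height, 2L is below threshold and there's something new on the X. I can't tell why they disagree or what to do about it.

My best bet is sampling noise acting on modest effects. With 80 flies per tail, the frequency difference between pools has a standard error of about 0.055, or about 0.11 per SNP at 50x. Peaks that pass threshold also tend to be overestimated, so shrinkage is normal. 3R is probably real, while 2L and X are unproven.

I'd check these in order:

1. For noise, plot both runs' signed frequency differences in windows of about 1 Mb. If they agree within sampling error, analyze them jointly, keeping replicates separate in the model.
2. Assay conditions can change which loci matter, so compare the survival curves. If they differ, standardize larval density, age, mating status and humidity, starve on 1% agar, and score every four to six hours.
3. Cross direction matters for the X, because every F2 female carries an intact X from the original maternal line. If you reversed the cross, analyze the X separately for each run.
4. Uneven DNA contributions shrink the effective pool, particularly if early deaths sat decaying. Check DNA quality and duplicate rates, and freeze flies at each scoring.

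If it's still unclear, genotype 300 to 400 individually scored F2 females at a marker or two under each peak. That tests all three loci and gives unbiased effect sizes.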